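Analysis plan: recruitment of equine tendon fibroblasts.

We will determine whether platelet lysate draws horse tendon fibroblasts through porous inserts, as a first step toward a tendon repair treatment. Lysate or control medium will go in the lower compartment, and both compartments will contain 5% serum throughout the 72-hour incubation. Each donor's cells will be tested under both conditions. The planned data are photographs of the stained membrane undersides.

Comparing underside counts is the natural first analysis, but it omits fibroblasts that cross and later detach. If lysate weakens attachment during this long incubation, real recruitment could appear absent.

We will therefore also count cells on each well floor and viable cells in the lower medium. Field means will be multiplied by the relevant surface area divided by field area. Our primary outcome will be underside plus floor plus floating cells, with each component reported. Detachment is uncertain in these cells, so we will assume no correction factor. Viability and division controls will accompany the comparison.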